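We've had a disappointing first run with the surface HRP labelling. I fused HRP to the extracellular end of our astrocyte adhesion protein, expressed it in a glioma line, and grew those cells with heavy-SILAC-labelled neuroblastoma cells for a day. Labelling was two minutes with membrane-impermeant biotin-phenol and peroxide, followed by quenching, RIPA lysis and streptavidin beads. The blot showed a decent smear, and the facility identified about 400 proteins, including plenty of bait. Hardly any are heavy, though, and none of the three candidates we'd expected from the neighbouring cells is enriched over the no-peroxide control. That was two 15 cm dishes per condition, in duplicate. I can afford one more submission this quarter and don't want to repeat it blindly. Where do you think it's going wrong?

My best bet is that labelling worked, but neighbouring cells contributed too little. HRP mostly labels its own cell's surface, and only a small fraction of the bait may face a neuroblastoma cell. Before spending anything, check the search settings.

1. Heavy peptides may have been missed. Confirm that the facility searched the correct heavy lysine and arginine masses and retained proteins with no light partner, since ratio filters can discard exactly your hits. Check incorporation too (above 95%). A day in light medium would substantially dilute the label, so look for your candidates in both channels.

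2. There may be too few productive contacts. Stain a labelled coculture with fluorescent streptavidin, without permeabilising, and mark the neuroblastoma cells with a dye. If the lines segregate, plate them together at confluence with about three neuroblastoma cells per bait cell. If biotin covers the whole bait cell, lower expression. If contacts form without bait accumulating, check that the fusion still binds, and move HRP away from the binding domain if necessary.

3. Bait-cell proteins may swamp a real signal. Biotin concentrated at mixed contacts would favour this. Scale up two- to threefold, wash the beads with 1 M KCl, carbonate and 2 M urea, and ask for fractionation or targeted acquisition.

4. The candidates may be absent or poorly extracted. Blot neuroblastoma lysate and the RIPA pellet. If they are in the pellet, lyse in 1% SDS and dilute before capture.

I would do the reanalysis and imaging first, then blot a pilot pulldown for one candidate, ideally tagged and expressed only in the neuroblastoma cells. Submit once it shows peroxide-dependent enrichment. Use triplicates, keep the coculture short (about 6 to 12 hours if contacts form), and include an unrelated surface HRP control to distinguish partners from bystanders.

If the pilot stays negative, save the submission and test the three candidates directly by cell mixing or ectodomain-Fc binding.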